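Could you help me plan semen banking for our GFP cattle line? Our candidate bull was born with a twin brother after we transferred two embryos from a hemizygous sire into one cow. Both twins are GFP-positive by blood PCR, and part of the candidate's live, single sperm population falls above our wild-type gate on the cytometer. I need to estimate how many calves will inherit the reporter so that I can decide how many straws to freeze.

First establish that he carries it. Cattle twins usually share fetal blood, so his positive PCR could reflect his brother's cells. In marmosets, limited evidence shows that such non-carriers can have fluorescent sperm, though whether bulls do is uncertain.

Run controlled transgene PCR on purified sperm and on skin fibroblasts that have been cultured, frozen, thawed and regrown for at least five days to deplete blood cells. Verify that this depletion works in cattle. If both are positive, bank him, expecting half his calves to inherit a single hemizygous insertion. If both are negative, expect none.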